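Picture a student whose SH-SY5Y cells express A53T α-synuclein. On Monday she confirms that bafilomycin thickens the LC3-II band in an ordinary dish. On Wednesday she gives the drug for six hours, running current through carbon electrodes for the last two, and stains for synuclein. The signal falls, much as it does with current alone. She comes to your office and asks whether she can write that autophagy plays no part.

Tell her to wait, because Monday's cells never saw current. Stimulation can push LC3-II almost back to baseline with bafilomycin still present. That warning rests on one laboratory's work, so she should test it herself. Have her run sham with vehicle, sham with drug, and stimulation with drug, never washing it out. She harvests everything at switch-off, since waiting could let the marker rebuild, and blots LC3-II against a loading control. Only if the drug raises that band, and it stays raised under current, does her synuclein result argue against autophagy.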